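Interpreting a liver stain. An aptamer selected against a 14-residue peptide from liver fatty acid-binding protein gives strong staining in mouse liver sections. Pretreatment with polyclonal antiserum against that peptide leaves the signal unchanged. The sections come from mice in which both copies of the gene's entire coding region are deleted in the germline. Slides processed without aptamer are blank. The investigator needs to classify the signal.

Classify this staining as off-target. Failure to block can mislead when the target is present, because an antiserum may cover only part of a short peptide and leave a second epitope open to the aptamer. These mice, however, cannot make the protein, so there is no target epitope to leave open. The blank slides also show that the signal depends on the aptamer. Testing its binding to antibody-captured peptide would not change the interpretation. Set the aptamer aside for liver staining under these conditions and evaluate another candidate.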